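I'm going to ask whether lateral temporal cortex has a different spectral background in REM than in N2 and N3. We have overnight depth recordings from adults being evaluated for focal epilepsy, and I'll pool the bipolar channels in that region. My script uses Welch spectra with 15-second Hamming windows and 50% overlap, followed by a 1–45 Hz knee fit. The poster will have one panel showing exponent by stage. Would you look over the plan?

Your single panel would probably show three nearly level groups. With a knee in the model, REM, N2 and N3 have almost the same exponent. Keep the Welch settings and build three panels.

Lead with knee frequency, calculated as k^(1/χ) from the fitted knee parameter k and exponent χ. This addresses REM versus N3, since it is clearly lower in N3. Next show the exponent from a straight-line fit over the same range. It separates all three stages, which matters for REM versus N2, where no knee difference has been established. Put your original panel last.

Before writing the caption, compare the two fits by BIC in each stage, and promote the straight-line exponent if its model scores lower. If it does not, measure slopes well to either side of the bend. Write that the knee shifts only if the low side is flat and the high sides agree across stages. Otherwise, give those slopes and call the knee a description of the curve, as you also should if there is too little range to measure them. Label each exponent axis with the model that produced it.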